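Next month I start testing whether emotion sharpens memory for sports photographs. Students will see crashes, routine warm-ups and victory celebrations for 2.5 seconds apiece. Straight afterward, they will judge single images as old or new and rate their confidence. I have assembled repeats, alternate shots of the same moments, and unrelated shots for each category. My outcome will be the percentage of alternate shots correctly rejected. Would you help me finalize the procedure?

Change the response options before you recruit. A student who never recalls a warm-up photograph can confidently reject its alternate shot, and you would record that as sharp memory. Confidence ratings will not expose the difference.

Let students answer "old" for identical, "similar" for resembling something studied, or "new" for wholly new, and read everyone the same definitions. Your main outcome, per student and category, becomes P(similar | alternate) − P(similar | unrelated). Analyze it with category as a repeated measure.

Report recognition as P(old | repeat) − P(old | unrelated). Include P(new | alternate) − P(new | repeat) purely for comparison, since it can favor neutral pictures even when the main outcome favors emotional ones. The evidence for such reversals is limited, so examine both rankings yourself.

Then see where the remaining answers to alternate shots went: "old" suggests confusion, while "new" suggests failed retrieval. If repeats often attract "similar," students may be hedging. Finally, have independent raters score every image for arousal before you attribute any advantage for crashes to their unpleasantness.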